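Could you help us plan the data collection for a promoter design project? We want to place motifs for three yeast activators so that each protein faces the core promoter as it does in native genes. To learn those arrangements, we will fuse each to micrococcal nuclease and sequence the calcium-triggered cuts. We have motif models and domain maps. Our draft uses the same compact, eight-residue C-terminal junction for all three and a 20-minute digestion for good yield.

Your design rules depend on trustworthy orientations, so change the fusions first. Use a roughly 33-residue junction containing 3×FLAG. A compact one need not reveal direction and may prevent cutting, probably when the terminus is held away from DNA. Seek one-sided cuts by tagging the end nearest DNA. Support for this is limited, so compare both ends wherever cuts are symmetric. Derive sites from a 30-second digestion and read direction at strong motifs (p < 0.001). Keep late, poor-motif peaks out of your design rules until another assay confirms binding.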